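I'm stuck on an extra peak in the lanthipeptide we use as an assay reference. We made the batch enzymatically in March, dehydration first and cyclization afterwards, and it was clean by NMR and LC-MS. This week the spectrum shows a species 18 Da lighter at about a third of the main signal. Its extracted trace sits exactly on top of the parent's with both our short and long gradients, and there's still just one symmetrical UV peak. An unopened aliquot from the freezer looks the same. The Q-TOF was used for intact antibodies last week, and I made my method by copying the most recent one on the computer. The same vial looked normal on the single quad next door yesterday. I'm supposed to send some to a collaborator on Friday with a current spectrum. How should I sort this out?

Your peptide is almost certainly fine, and the Q-TOF is knocking water off it after the column. Exact coelution on two gradients, one UV peak and a normal single quad result all point that way. You probably inherited the harsh declustering settings used for antibodies.

1. Load the March method, or a routine peptide method, and compare it with your copy. Check the tune file too, since it may be stored separately.

2. Lower the cone, fragmentor or declustering voltage. Reasonable starting points are a 20 to 30 V cone on Waters, a 120 to 150 V fragmentor on Agilent, or a 50 to 80 V declustering potential on Sciex. Turn off any added in-source CID and return the MS1 collision energy to its normal low value.

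3. Inject the same vial at three or four voltages, comparing the same charge state each time. If the lighter species shrinks relative to the parent as the voltage drops, you have your confirmation.

4. If some remains, bring the source and desolvation temperatures down to the usual peptide values, and ask the instrument manager to check the transfer settings with a peptide standard.

5. Calibrate, acquire the spectrum at the gentlest settings that give good signal, and save the method under a clear new name.

There is no reason to repurify or delay Friday's shipment. If you can't get the Q-TOF sorted in time, send yesterday's single quad spectrum with the UV trace and the March characterization. Include the source settings and mention that the peptide loses water under harsh conditions, so your collaborator doesn't end up chasing the same peak.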